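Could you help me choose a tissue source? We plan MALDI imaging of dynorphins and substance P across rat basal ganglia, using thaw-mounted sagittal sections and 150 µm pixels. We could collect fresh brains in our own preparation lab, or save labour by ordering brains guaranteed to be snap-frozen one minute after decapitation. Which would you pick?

Most people would worry about ice crystals in purchased tissue, but your pixels are too coarse for cell-sized damage to matter much. My concern is that nothing in the supplier's process permanently stops the sample's chemistry, and an interrupted reaction can go on consuming its starting material. SpyCatcher and SpyTag, two protein partners that bond together, can apparently keep joining even after boiling in detergent, possibly because one refolds.

In your brains the reactive ingredients are peptidases, which work until frozen and probably again during mounting. You would underestimate intact peptides and mistake their debris for natural processing.

Collect your own, since a one-minute freeze won't preserve these peptides and you need to heat the tissue while fresh. Start conductive stabilization at 95 °C within a minute of decapitation, let the core heat through, and only then freeze. Expect two- to sixfold stronger signals for many intact peptides, with minor deformation that won't spoil 150 µm images.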